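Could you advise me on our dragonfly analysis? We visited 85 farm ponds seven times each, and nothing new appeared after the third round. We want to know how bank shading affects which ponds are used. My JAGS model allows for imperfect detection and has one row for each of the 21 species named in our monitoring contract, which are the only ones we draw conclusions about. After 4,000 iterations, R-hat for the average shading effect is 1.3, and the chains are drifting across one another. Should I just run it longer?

Yes, a longer run is the right next step.

A survey as complete as yours can cause trouble when total richness is estimated by adding all-zero species, each with a binary inclusion indicator. In JAGS with a Beta(0.001, 1) inclusion prior, those indicators can mix very slowly when almost nothing was missed, leaving R-hat for richness above 1.5 even after long runs. Your model, however, covers a fixed list of 21 species. It has no inclusion indicators to get stuck, so your R-hat has its ordinary meaning: the chains have not yet sampled the shading effect well enough.

1. Center and scale shading if you have not already done so.
2. Run at least three chains from dispersed starts, trying 40,000 iterations after burn-in.
3. Confirm that the traces overlap, R-hat is below 1.1 and effective sample sizes are adequate for everything you will report.
4. If disagreement remains, look for strongly correlated or poorly identified parameters.

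Then check model fit and report the shading effect with its credible interval.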